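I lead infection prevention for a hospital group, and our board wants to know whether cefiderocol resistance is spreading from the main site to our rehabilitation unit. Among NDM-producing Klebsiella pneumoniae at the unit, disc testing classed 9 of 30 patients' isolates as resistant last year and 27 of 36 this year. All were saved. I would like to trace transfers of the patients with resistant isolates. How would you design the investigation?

First establish which patients actually carried resistant isolates. Discs can greatly overcall cefiderocol resistance in NDM producers, even below EUCAST's area of technical uncertainty. Many such strains sit near the breakpoint, so different discs or agar could create an apparent rise.

1. Retrieve every resistant or uncertain isolate from both years and both sites, however small its zone.
2. Obtain minimum inhibitory concentrations by microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth, using 5 × 10⁵ CFU/mL and 18 ± 2 hours in air at 35 ± 1°C.
3. Define a case as a result above 2 mg/L, subject to current breakpoints. Recalculate the unit's rates as confirmed cases divided by 30 and by 36.
4. Trace transfers and type isolates for confirmed cases only if resistance remains after retesting.

Evidence on how much discs overcall is narrow, so compare your paired results by year, check for supplier changes, and refer some discrepancies to a reference laboratory. Tell the board that the increase is unconfirmed, and maintain the precautions that NDM carriage requires anyway.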